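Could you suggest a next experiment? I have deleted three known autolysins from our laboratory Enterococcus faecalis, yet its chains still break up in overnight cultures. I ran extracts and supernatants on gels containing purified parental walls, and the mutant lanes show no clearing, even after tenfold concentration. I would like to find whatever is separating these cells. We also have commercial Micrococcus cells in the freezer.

Your mutant still separates, which suggests a remaining hydrolase that cuts too little to clear heavily cross-linked walls. Weaken the substrate within your own background. Micrococcus is a gamble, since some enzymes barely digest foreign walls.

Obtain the ΔponA ΔpbpF ΔpbpZ derivative, which lacks class A penicillin-binding proteins. Harvest at OD600 about 0.3, wash and autoclave. Strip half with trichloroacetic acid and wash again. Keep both halves, because removing wall polymers helps some enzymes and abolishes the activity of others.

Cast each at 0.2% weight/volume, with identically prepared parental cells in parallel gels. Load extracts and 20 µL of overnight supernatant from parent and autolysin mutant. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Stain with 1% methylene blue in 0.01% potassium hydroxide.

Support for this approach comes from one enzyme, so those parental gels matter. Follow any band with mass spectrometry, deletion, complementation and digestion of walls by the purified protein. Another blank would not prove absence.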